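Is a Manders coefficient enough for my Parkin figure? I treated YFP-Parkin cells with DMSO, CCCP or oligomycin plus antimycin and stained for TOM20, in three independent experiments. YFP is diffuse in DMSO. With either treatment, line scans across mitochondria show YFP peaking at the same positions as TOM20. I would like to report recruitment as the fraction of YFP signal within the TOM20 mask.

Yes, go ahead. Overlap underestimates recruitment when a protein collects beside an organelle, as vesicle-borne proteins can, because the arriving signal lands outside the mask. Your line scans show coincident peaks under both treatments, so the mask captures the recruited Parkin.

Subtract background measured in a cell-free area, and segment TOM20 by the same rule throughout. For each cell, divide the summed YFP intensity inside that mask by the whole-cell YFP intensity. Average the cells within each experiment, then compare treatments with DMSO using those means as your three replicates.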